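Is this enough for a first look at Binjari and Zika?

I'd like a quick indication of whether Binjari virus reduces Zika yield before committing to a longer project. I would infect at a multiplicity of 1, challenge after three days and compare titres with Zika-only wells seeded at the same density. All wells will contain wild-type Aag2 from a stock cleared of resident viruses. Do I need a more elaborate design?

That design is fine for a first screen. The worry with acute Binjari infection concerns RNAi-deficient cells, such as C6/36 or Ago2-knockout Aag2, where viability falls by more than half and probably makes blocking look stronger. Your cells have working RNAi. They lose around a quarter of their viability but show no visible damage, and their final Zika suppression resembles that in persistently infected cultures. You therefore needn't spend weeks establishing persistence first. Run replicate wells on your proposed schedule and report the reduction against the Zika-only controls.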